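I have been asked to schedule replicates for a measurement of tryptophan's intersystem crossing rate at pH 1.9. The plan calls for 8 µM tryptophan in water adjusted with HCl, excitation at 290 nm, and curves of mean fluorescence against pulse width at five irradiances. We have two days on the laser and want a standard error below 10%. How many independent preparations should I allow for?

Before counting, I need to know what the fitted amplitude represents. The fit credits the whole microsecond change to one state, yet this molecule also sits near an equilibrium that affects its brightness. When illumination shifts a second equilibrium on the same timescale, both changes merge into one amplitude. Every replicate repeats the error, so close agreement would tell me nothing about it.

Here the second process is probably loss of the carboxyl proton on excitation, which turns dim cations into brighter zwitterions. In unbuffered acid, the signal climbs between about 0.5 and 10 µs, just when triplet build-up should pull it down. I could spend both days getting a precise crossing rate that is much too low.

So the recipe has to change first. I'll include 40 mM HEPES, 0.477 g per 50 mL, titrated to pH 1.9 before topping up. Even this far from its normal range it makes the climb negligible, apparently because protons then exchange much faster than the triplet relaxes. The first morning goes to a 0–40 mM series at full irradiance, where I should see the rise disappear and the shape settle. That afternoon I'll run three independent buffered preparations, and use their scatter to decide how many more are needed on the second day.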